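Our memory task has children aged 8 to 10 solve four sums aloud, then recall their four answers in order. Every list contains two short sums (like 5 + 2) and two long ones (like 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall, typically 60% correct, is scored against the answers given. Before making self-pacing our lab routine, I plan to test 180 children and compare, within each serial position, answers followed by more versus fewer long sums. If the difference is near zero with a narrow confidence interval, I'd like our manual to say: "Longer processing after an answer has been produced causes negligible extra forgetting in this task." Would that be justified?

Scoring against the child's own answers keeps arithmetic errors from counting as forgetting, and 60% recall leaves room to move either way. Comparing within serial position deals with primacy and recency, and 180 children could give a tight estimate.

But what exactly gets compared? Every list has two long sums. If the first answer is followed by two, its own sum was short, and if it's followed by one, its own sum was long. At position two, having two long sums still to come means that both sums so far were short, and vice versa. At position three, a long final sum means one long sum so far instead of two. Position four gives no comparison. So more long sums afterwards always means fewer up to and including that answer, and counterbalancing can't separate the two.

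That would be harmless if those earlier sums had no effect on remembering the answer. Can we assume so? A long sum produces intermediate totals that could compete with its final answer. Earlier long sums could also leave a child struggling to hold previous answers while storing the new one. Then an answer with an easy start and a hard finish is being compared with one that had a hard start and an easy finish. Two real costs could cancel, and a narrow interval would only show that their difference is small.

So no, that result wouldn't justify the sentence. I'd make each sum's length independent of the others, using all sixteen short and long patterns with answer values still matched. Then compare answers at the same position, with the same lengths for their own and earlier sums, that differ only in what follows. If that interval excludes any loss you'd care about, the sentence can go in the manual.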